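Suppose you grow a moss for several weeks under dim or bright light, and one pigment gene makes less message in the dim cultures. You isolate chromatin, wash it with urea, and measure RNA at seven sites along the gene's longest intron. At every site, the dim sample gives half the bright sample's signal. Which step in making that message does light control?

Even washed chromatin may hold excised introns. Degraded slowly from their 5' ends, they offset the nascent gradient, disguising faster splicing as reduced initiation. That's unlikely in long mammalian introns, but moss needs checking.

So tile total RNA as well, and read the calibrated bright-light profile first. If it declines, degradation outruns polymerase, and a total dim/bright ratio climbing 3' suggests slower splicing.

Then fit both fractions. Signal equals initiation rate times three summed terms: remaining distance over elongation speed, splicing time, and retained fraction times distance covered over degradation speed. That fraction is one for total RNA and fitted for chromatin.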